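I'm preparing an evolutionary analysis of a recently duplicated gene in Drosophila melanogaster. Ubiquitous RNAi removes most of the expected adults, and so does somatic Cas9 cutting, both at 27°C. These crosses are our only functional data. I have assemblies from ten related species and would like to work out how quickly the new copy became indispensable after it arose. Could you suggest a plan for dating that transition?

First establish that it is indispensable, or you may date something that never happened. Lethality is so generic that two reagents can cause it through different artifacts. Make two independent, sequenced germline nulls of the new copy, leaving the parent gene intact. Count trans-heterozygotes at 27°C against Mendelian expectations, inverting vials before eclosion to recover immobile adults. If they die, seek rescue and proceed with dating. If they thrive, repeat each treatment in nulls and wild types. Protected nulls suggest compensation, and continued killing indicates an artifact. Neither outcome supports calling the copy indispensable.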